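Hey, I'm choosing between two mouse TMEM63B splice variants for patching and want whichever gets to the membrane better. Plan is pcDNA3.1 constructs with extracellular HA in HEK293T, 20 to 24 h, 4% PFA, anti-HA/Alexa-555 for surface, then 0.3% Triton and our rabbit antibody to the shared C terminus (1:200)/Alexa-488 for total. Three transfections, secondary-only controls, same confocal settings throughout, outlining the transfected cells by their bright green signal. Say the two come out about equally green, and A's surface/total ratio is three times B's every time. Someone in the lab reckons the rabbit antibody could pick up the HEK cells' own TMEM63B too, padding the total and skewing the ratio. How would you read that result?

I'd first ask what this staining relies on: an exposed outside tag, a membrane that excludes antibody until Triton, and a total signal dominated by the construct. Extracellular HA and a shared C terminus suit that design.

The rabbit antibody could well recognise human TMEM63B. But I'm outlining bright cells expressing from a CMV promoter, where native protein should be a small share, and their untransfected neighbours show how small. More decisively, the same host background sits under both variants. With equal green signals, subtracting it raises both ratios by the same factor and leaves the threefold difference intact. To erase that, native protein would have to supply at least two thirds of B's green signal while contributing far less to A's, which is implausible.

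I also wonder about PFA letting some anti-HA inside. That can happen, but it should affect both similarly, and staining equal internal pools would tend to narrow the gap.

So I'd read this as A reaching the surface about three times as well as B at similar total expression, and I'd choose A for patching. Its current needn't be exactly threefold larger, since that also depends on gating and conductance.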